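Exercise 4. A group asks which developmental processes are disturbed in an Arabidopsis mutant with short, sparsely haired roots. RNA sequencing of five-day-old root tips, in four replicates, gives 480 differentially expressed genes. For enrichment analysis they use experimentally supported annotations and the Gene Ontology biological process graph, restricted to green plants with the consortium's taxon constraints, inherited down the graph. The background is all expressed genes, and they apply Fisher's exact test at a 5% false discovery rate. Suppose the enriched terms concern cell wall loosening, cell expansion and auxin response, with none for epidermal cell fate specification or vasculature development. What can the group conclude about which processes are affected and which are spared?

The mutant has short roots with few hairs, and the 480 genes come from root tips, so terms for wall loosening, expansion and auxin response fit the phenotype. The harder question is what the two missing terms mean, which depends on what each step did to the list of testable terms.

Using expressed genes as the background prevents ordinary root genes from looking enriched, so I see no problem there. Four replicates are reasonable, and the false discovery threshold is conventional. Keeping only experimental annotations favours well-studied subjects such as auxin and shrinks small gene sets, but root hair patterning and vascular development are well studied too. That costs power without being likely to erase either subject.

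The taxon filter is meant to remove biology that plants lack, but inheritance also removes everything beneath an excluded parent, however botanical its name sounds. Vasculature development in this ontology belongs with the animal circulatory system, while plants have separate xylem and phloem terms. Epidermal cell fate specification likewise has a separate plant counterpart, and I expect the unqualified term to sit under animal epidermis development. Both named terms may therefore have been removed before any test was run. Their absence would then look identical for any mutant.

Even a tested term can miss a real defect. A change in one or two fate regulators could reduce hair number without producing enrichment, and whole tips dilute signals from individual cell layers. Conversely, a shorter root contributes different proportions of elongating cells, so the positive terms may reflect consequences of the phenotype.

The group should conclude that genes associated with wall loosening, expansion and auxin response are overrepresented among those altered, and that no process has been shown to be spared. My one check would be to inspect the filtered term list, confirming whether the two named terms survived and whether their plant counterparts had enough genes to test. I am sure that sparing is unsupported, and fairly confident that the named terms were never tested.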